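A barrier that keeps a reagent out can make its target seem absent or unresponsive. Gold-coupled antibodies barely mark some proteins within the kidney's dense basement membrane, probably because they are too cumbersome to enter. Inserting a plain antibody as a bridge improves the labelling.

Similarly, an oily insecticide can be fully dissolved and still leave citrus psyllids unharmed. A trace of surfactant reveals its potency, probably by helping it over and through their waxy exterior.

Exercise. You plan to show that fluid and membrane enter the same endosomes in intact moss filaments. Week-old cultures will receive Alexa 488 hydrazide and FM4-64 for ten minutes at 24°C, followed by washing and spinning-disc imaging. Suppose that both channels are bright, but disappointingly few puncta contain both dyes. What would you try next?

Solution. Once more, reagents must traverse an outer layer, so a blank may reflect failed delivery. The wall stands for the matrix or wax, and the dyes for the antibody or insecticide. If one dye lags, early vesicles will miss it and appear sorted. Here, though, we need simultaneous arrival, so the remedy concerns timing.

In Chara, unequal passage through the wall probably explains poor overlap after warm pulses, and cold loading lifts it above 90%. For moss, this needs testing. Chill for ten minutes to pause uptake, apply both dyes for 45 minutes on ice, wash cold, and chase warm for 40 minutes. Confirm recovery, and include warm-loaded filaments with an equal chase. If mismatch persists, extend cold loading until overlap levels off, and check detection limits before proposing sorting.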